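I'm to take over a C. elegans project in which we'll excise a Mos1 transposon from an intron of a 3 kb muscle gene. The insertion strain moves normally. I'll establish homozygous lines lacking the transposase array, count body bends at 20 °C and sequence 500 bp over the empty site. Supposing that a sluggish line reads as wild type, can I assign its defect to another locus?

Continued hopping would be the obvious worry, but these lines will have no transposase. What bothers me more is using the healed cut as a proxy for the entire gene. Cells can strip back and rebuild DNA well beyond a break, so an error needn't sit at the junction.

My read would leave most of the muscle gene unseen. I could dismiss a new allele as background and go mapping a second locus that doesn't exist.

In flies, a P-element excision with no remnant can carry an indel of a few bases 1–2 kb away, probably from repair. The evidence is slight even there, so for Mos1 this is only a suspicion.

To check it, I'll sequence overlapping amplicons from homozygotes through the full transcript and promoter, and at least 2 kb each way, including products of normal size. I'll read the parental insertion strain and our wild type alongside, and confirm unique changes by a separate PCR. Only if that sequence is clean, and the line complements a deletion of the gene, will I favour another locus.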